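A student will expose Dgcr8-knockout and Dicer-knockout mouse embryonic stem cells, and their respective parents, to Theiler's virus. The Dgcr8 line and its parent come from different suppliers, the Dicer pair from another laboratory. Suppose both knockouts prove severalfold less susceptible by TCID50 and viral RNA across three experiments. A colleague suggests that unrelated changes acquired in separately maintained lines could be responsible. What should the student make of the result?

Separately maintained lines do drift, and with only the Dgcr8 pair this would be a serious alternative, since repeating infections cannot remove a clonal difference. Here, however, two knockouts of different genes, from independent sources, each differ from their own parent in the same direction. Drift would have to produce a similar severalfold effect twice by coincidence, whereas Dgcr8 and Dicer are both needed to make canonical microRNAs, which readily explains the agreement. Infectious titre and viral RNA also concur. The student should conclude that losing microRNA biogenesis very probably makes these stem cells less susceptible to Theiler's virus.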